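When your control does part of your treatment's job, the treatment looks feeble. Take proton channels in cultured cells. You add a chelator to remove contaminating zinc, and the channels start opening more easily. Then you test albumin, which really does activate them, and see nothing, probably because they're already in the state it favours.

Or take protein toxicity. You compare a disease variant with its normal counterpart, but cells that handle proteins badly can be killed by either. Divide one survival figure by the other and you get about one. Both controls have swallowed the signal.

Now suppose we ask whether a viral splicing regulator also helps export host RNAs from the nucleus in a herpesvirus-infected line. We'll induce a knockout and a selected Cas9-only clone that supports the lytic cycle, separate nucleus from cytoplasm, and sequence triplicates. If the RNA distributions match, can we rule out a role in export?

Look at what our baseline has been through. Anything that nudged it towards the knockout comes straight off our answer. Selection could be our chelator: if it leaves little regulator, export might be poor in both clones, just as survival was with both variants. We'd discard a real function.

Such controls can support the lytic cycle with far less regulator than parental cells have. We don't know why, or whether export would suffer. So induce parental cells alongside, quantify the protein against dilutions of their lysate, and fractionate them too. If they differ from both clones, restore the regulator in the knockout, stepwise up to the parental level, and see whether export follows.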